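Stress granule assays ask what helps cells bundle RNA and protein under duress. In prostate cancer cells receiving an androgen receptor blocker, receptor knockdown delays bundling, but the customary heavy stress conceals this, probably by overriding the receptor's contribution.

Ion channel chemistry can be similarly unresponsive. At high doses, losing most of a pore-modifying reagent barely slows its reaction, probably because the channel's own movements are limiting. Both readouts have input to spare, a possibility that can affect even a laboratory calendar.

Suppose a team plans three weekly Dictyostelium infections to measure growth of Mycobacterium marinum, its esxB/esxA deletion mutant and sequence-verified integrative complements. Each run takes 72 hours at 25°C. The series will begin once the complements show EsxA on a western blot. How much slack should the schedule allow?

That starting condition presumes that growth needs visible amounts of protein. If EsxA is normally in surplus, like the stress or the reagent, the team could wait indefinitely while working clones sit in the freezer.

Although the evidence is slim, such a complement can grow approximately like wild type with no EsxA band, probably because a trace is enough. The team should allow no waiting time for one. It should choose two or three genetically correct clones that grow normally in broth, start the three infections, and blot in parallel. Complementation is established when growth reproducibly exceeds the mutant's and approaches wild type's.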